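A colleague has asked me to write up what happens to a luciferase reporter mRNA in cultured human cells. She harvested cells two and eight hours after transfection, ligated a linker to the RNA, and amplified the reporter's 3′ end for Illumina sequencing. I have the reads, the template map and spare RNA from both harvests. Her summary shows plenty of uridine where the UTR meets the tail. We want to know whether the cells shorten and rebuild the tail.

Rebuilding is a claim about molecules in cells, and so far I have seen them through only one preparation. Linker ligation followed by PCR and short-read sequencing can make U look as common as A at the tail's start, even where other methods barely detect it. Subsampling or realigning would carry any preparation bias along. The evidence comes from few transcripts, so I cannot predict the effect on our reporter or subtract a standard background.

I will start by finding out which RT primer she used. A run of thymidines at its end would favor tails ending in A and prevent a fair count of terminal U or all-U tails.

Then I will merge the mates and extract what lies between UTR and linker, using the template map as my genome. At each position, I want U calls divided by tails long enough to have that position.

Most of my effort should go into the spare RNA. From both harvests, I will make ribodepleted RNA-seq libraries that involve no linker-anchored reporter PCR. Several dozen junction-crossing reads per harvest should tell roughly half from a few percent. Cloning her products for Sanger sequencing is tempting, but would preserve the ligation and amplification biases. Direct RNA sequencing would avoid amplification, though I could not trust isolated U calls within homopolymers.

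My table will give each method's counts, with separate verdicts on whether non-A bases exist, how abundant they are, and where they fall. Only matching features get a biological interpretation. If junction U holds up, I will inspect single reads for U followed by A before proposing rebuilding. If it does not, or coverage is inadequate, I will write that it appeared in amplicons and may be technical, and leave mechanism out.

Shortening is its own question. Sequenced lengths tend to run low, so I will process both harvests together and check the direction of change on a gel.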